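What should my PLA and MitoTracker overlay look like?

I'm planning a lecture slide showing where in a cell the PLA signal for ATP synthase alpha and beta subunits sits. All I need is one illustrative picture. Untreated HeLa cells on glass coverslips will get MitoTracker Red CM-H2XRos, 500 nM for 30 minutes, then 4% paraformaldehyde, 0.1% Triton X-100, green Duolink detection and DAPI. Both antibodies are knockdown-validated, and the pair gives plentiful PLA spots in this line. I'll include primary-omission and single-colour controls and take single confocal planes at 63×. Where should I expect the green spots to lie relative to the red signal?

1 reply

Start with where the epitopes are. Alpha and beta alternate around the F1 head, on the matrix side of the inner membrane, so your antibodies have two membranes to cross. If they couldn't get in, any signal might be skewed toward protein outside the mitochondria. But Triton after paraformaldehyde normally opens both membranes, and you already get plentiful spots with a validated pair. Precursors awaiting import and any cell-surface ATP synthase should contribute little next to the assembled enzyme in the cristae.

The dye deserves a thought because you've chosen the reduced form, which has to be oxidised before it fluoresces and accumulates according to membrane potential. Untreated HeLa cells should manage that well, and 500 nM for 30 minutes is a reasonable loading for this version. Its chloromethyl group attaches it to thiols, so enough should survive the detergent and the warm ligation and amplification steps to outline the network. Your single-colour controls already cover bleed-through into green.

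What will actually shape the picture is the size of a PLA spot. Each is a bundle of amplified DNA several hundred nanometres across, about as wide as a mitochondrial tubule or wider, and its centre need not sit exactly over the protein. Some spots will therefore overhang the red or just touch it. A few may look stranded because their mitochondrion lies slightly above or below your confocal plane. Also, only a small fraction of complexes yield a product, so the green will be discontinuous even though the enzyme runs throughout the network.

I'm quite confident you'll see green dots strung along or immediately beside the red tubules, yellowish where the intensities match, crowded around the nucleus and sparser toward the cell edge. The nuclear interior and mitochondria-free cytoplasm should be nearly empty. Run it as planned and take your slide from a well-spread cell, where separate tubules in the thin periphery will show the relationship most clearly.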